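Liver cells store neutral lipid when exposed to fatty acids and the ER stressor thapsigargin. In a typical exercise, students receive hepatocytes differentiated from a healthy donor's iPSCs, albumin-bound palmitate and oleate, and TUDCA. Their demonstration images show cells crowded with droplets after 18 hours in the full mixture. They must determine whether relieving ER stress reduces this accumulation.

The palmitate concentration can decide the answer. TUDCA may lower lipid at 0–50 µM yet leave it unchanged at 200 µM, even in apparently healthy cells. Testing only the richest mixture therefore invites a false negative.

Assign plate rows to 0, 50, 100 and 200 µM palmitate, with 25 µM oleate in all. Assign columns to no drug, 1 µM thapsigargin, 500 µM TUDCA pretreatment, and their combination. Add a row without fatty acids for carrier and single-drug controls.

Within each row, subtract lipid per cell without drugs from that with thapsigargin. This difference is what the stressor contributes. Divide the decrease produced by TUDCA in stressed cells by this difference to obtain fractional rescue. Using the carrier as baseline would wrongly credit ordinary fat loading to thapsigargin.

Base the conclusion on independent repeats at the lowest concentration with a clear stressor contribution, which may vary between donors. Verify that cell numbers hold steady and that TUDCA suppresses CHOP and spliced XBP1 at about four hours.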